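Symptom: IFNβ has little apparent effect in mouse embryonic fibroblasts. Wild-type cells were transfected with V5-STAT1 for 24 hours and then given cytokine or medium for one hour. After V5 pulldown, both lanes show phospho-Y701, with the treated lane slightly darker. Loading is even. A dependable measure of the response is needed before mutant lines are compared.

Possible causes: Plasmid DNA may have induced interferon, but abundant STAT1 can also be phosphorylated independently of IFNAR1. The tagged protein carries that phosphate through the pulldown, shrinking apparent induction and potentially concealing defective mutants.

Check: Test wild-type and Ifnar1-null cells with and without IFNβ, using no DNA, empty vector and several STAT1 doses. Background triggered by empty vector and lost in null cells suggests secreted interferon. Dose-dependent background retained in null cells suggests overexpression. Inspect inputs too, because endogenous STAT1 may be activated in transfected wild-type cultures.

Remedy: Preferably, measure endogenous STAT1 without transfection. Otherwise, bring expression toward native levels until null cells show little signal and wild-type cells respond clearly. Normalize phospho-Y701 to total STAT1, then divide treated by untreated. Look for values well above one in wild type and about one in nulls.

Limits: Evidence for this background is sparse, and reducing expression is an untested fix. Other cell systems show properly interferon-dependent phosphorylation, for unknown reasons, so run the check before assigning a cause.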